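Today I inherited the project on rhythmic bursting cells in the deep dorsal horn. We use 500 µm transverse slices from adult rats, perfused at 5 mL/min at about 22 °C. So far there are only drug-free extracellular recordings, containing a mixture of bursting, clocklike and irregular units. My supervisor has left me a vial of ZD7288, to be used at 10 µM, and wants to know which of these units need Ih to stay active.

A neuron can go on firing with only part of its Ih, so continued activity tells me little until the current is almost gone. In slices like ours, getting there can take 70–90 minutes. Our brisk flow replaces the bath quickly, but penetration is probably much slower. At 20 minutes, or even an hour, I could be labeling dependent cells resistant.

I want to see that time course myself, since the estimate has a slender basis. I will patch a few cells at the depth of our units, keeping temperature and flow the same, and repeat 1.5-second voltage steps from −60 to −130 mV as the drug washes in. Ih is the steady-state current less the instantaneous current. The point where 1 − I(t)/I(baseline) levels out near full block sets my exposure.

If patching that deep defeats me, I will use 90 minutes. After ten minutes of stable baseline, I will start 5 µM NBQX and 20 µM picrotoxin, for which half an hour is enough. I expect most irregular units to fade then, and I could otherwise have mistaken their loss of input for their own need for Ih. My control rate comes from minutes 35–40. ZD7288 joins the blockers at minute 40, and my test rate comes from minutes 125–130.

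I will mark a unit inhibited when test divided by control is 0.2 or less. Regular units get their own analysis, and qualify when interval standard deviation over mean is under 0.5. For the bursters, I will measure those intervals between burst onsets.

Over two hours a slice can decline or an electrode can drift, so I need 130-minute vehicle runs and waveform checks throughout. Even then, I will write only that silencing supports Ih dependence, because this much time in ZD7288 can alter other channels and transmitter release too.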